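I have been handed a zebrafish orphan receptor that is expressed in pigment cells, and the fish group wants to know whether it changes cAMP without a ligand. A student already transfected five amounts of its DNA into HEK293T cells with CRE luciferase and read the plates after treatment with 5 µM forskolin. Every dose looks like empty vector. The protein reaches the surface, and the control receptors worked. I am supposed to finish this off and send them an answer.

All I can say so far is "no net change at 5 µM." If this receptor drives both Gs and Gi, adding DNA strengthens both, and they could cancel along the whole curve. Good controls would not reveal that.

My priority is to move the background. After running a forskolin curve in our cells, I will repeat the titration at about 0, 5 and 50 µM, dividing luminescence by that of vector with identical treatment and total DNA. Gs should show best at zero and Gi at the top. A switch in direction would suggest both, though the evidence for such switches is slim, so I also need to remove each arm.

A rise above matched vector with pertussis toxin at submaximal forskolin would point to Gs. Suppression emerging in Gαs/olf knockout cells would point to Gi, provided they keep a usable forskolin response. I will check both interventions with known constitutive receptors and confirm by G-protein dissociation BRET.

If everything stays flat, I will report no detectable constitutive Gs or Gi activity. Pigment cells themselves remain untested.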